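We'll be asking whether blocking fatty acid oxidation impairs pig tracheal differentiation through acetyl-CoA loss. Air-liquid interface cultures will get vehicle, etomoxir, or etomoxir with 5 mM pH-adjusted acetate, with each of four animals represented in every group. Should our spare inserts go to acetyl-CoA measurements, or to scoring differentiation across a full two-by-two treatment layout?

Variation between pigs is the familiar worry, but each animal supplies its own comparison. The weak point is an antidote whose solo effect is unknown. If an antidote causes the same symptom as the insult, recovery stays invisible.

In mouse airway cells, 5 mM acetate or citrate can itself halt differentiation, conceivably by damping fatty acid oxidation. For pig cells that is only a suspicion, especially as labs disagree, but it could make you discard a true shortage, even with acetyl-CoA demonstrably restored.

Choose the full layout, match sodium, and inspect the acetate-only group first. If differentiation suffers there, seek a tolerated dose before spending anything on metabolites.

Follow up by blocking cytosolic acetyl-CoA production at SLC25A1 or ATP citrate lyase, without etomoxir. That lowers ciliation in some hands only, so unchanged cilia should count against a cytosolic shortage only once histone acetylation confirms depletion and you have tried BMS-303141 or knockdown.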